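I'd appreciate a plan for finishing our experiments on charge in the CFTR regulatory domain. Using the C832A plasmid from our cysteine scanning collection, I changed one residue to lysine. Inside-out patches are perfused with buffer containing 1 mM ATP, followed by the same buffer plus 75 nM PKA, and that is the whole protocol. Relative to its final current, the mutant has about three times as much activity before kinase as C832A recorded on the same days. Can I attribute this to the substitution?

Attribute the increase to the substitution, provided it holds across replicate patches, and finish with a standard comparison of mutant and parent.

A threefold effect in C832A is suspect when it follows cytoplasmic treatment with methanethiosulfonate reagents. That channel still carries native cysteines. MTSET can double or triple its current on either side of PKA activation, and 50 µM MTSES can inhibit it severely and permanently. In such experiments, a tripling that persists through washout is uninformative about the engineered site, whereas responsive regulatory positions rise on the order of ten- to twentyfold before kinase. Not every group sees the same behavior, so try those reagents on the parent if you ever adopt them.

Your patches see only buffer, ATP and PKA. There is no reagent effect to remove, and your two constructs differ only at the residue you changed. Proceed as follows.

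1. Keep interleaving the constructs, using several independent transfections, so that daily variation affects both equally.
2. Record at least three minutes in ATP to average the small basal current well. Then add PKA and wait for a plateau.
3. Subtract leak from both levels, taking particular care with the basal one, where a small error matters most.
4. Calculate I(ATP alone)/I(after PKA) for each patch. This removes differences in channel number.
5. Compare those fractions between constructs, and report individual patches, the effect size and its confidence interval. A reliable threefold difference means the mutation increases the share of activity that is independent of PKA.
6. Make the alanine mutant if you also want to claim that the original side chain is needed for inhibition, since lysine could act by disturbing its neighbors.

In the manuscript, describe this as an effect of the lysine substitution. Assigning it specifically to positive charge would take further substitutions, because size and shape changed too.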